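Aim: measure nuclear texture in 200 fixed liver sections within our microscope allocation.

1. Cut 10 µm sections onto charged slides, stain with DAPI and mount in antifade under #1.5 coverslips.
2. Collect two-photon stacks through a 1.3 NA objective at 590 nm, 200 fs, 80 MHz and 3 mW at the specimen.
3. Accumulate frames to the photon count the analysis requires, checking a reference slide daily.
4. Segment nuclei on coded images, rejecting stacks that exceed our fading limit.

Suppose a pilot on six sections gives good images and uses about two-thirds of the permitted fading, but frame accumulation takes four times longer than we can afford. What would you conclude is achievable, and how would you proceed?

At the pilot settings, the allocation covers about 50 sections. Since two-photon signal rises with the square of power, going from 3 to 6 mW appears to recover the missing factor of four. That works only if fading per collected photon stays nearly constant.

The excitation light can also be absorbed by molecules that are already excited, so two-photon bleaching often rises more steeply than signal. The steepness differs between dyes, however, and a pilot at one power says nothing about it. The untested assumption is that DAPI in this mountant is one of the steep cases. If it is, only part of the time can be recovered. If its bleaching roughly tracks its signal, faster fading per frame is offset by needing fewer frames.

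Principles alone do not settle this. It has been found experimentally for fixed, antifade-mounted DAPI under these excitation conditions that bleaching grows at most quadratically with power, while signal grows slightly less than quadratically until saturation sets in above roughly 7 mW. About 7 mW should thus supply the missing factor of four. Fading per finished stack should stay similar or rise somewhat, and the pilot leaves room for it to rise by half. This behaviour rests on limited evidence and should not be assumed for other dyes or mountants.

The full 200 sections are probably achievable. Raise the power to about 7 mW and cut accumulation to roughly a quarter, keeping the required photon count. First compare a few fresh fields at 3 and 7 mW at matched counts, to verify the time saved, the fading and the texture values, and then hold that setting for the whole study.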